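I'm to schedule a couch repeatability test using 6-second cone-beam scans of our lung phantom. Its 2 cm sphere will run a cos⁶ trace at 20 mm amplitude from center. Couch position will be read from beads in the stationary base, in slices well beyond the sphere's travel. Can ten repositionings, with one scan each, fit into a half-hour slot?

Quick scans of lopsided motion make me pause, because momentary positions get too few views to reconstruct properly. This sphere's envelope matches 4DCT up to 10 mm amplitude, then collapses from 15 mm to about 1.2 times its static volume, 40% of the full envelope or less. It will do so here.

But that only harms a result drawn from the moving object. My beads stay put for every projection, away from the smearing, and the sphere's contour never enters the calculation. I'll keep the fast mode, allow about two minutes per repositioning and scan, and report the spread of bead positions. Half an hour will do.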